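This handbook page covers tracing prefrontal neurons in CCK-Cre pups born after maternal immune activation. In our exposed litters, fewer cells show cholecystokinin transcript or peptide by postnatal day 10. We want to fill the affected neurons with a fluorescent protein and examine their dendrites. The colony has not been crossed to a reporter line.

The marker loss is recent, so these neurons may still contain Cre.

1. Stain exposed and control pups at injection age for Cre with cholecystokinin peptide, and separately with transcript, because marker absence cannot establish Cre absence.
2. Calculate the marker-negative share of Cre-positive cells per pup. An increase with stable Cre totals indicates access.
3. If access is confirmed, inject a Cre-dependent herpes simplex reporter promptly, because retention time is unknown and AAV takes weeks to peak.
4. Trace marker-negative labeled neurons too, because they include the affected cells.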